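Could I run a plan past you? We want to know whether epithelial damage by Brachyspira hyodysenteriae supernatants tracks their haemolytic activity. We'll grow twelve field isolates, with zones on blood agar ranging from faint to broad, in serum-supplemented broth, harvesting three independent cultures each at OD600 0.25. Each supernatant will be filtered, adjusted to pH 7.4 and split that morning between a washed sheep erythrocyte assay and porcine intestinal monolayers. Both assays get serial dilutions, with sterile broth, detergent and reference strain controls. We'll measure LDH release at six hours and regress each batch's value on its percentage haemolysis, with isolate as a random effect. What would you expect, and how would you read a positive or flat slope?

I would expect a positive slope, with moderate confidence, because a haemolysin that damages erythrocyte membranes can plausibly injure epithelium too. Nucleated cells repair their membranes, so LDH release may be modest at six hours and appear only at the stronger concentrations.

The obvious worry is that zones on agar may not translate into activity in filtered broth. However, serum should help carry and stabilise the haemolysin, and you measure each batch directly, so you are not relying on the zones. Splitting it that morning limits differences in decay between assays. Serum LDH and broth toxicity are covered by your sterile broth dilutions, acidity by the pH adjustment, and gross differences in biomass by the common harvest density. Haemolysis could saturate and make strong isolates look alike, but your dilution series will show this and supply a shared dilution within the responsive range.

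A positive slope would mean that more haemolytic supernatants cause more epithelial membrane damage. It would not establish that haemolysin is responsible, since proteases, lipooligosaccharide or fermentation products might vary with it, and any generalisation across isolates rests on twelve of them. A flat slope is informative if haemolysis spans a wide range, detergent releases LDH well and the confidence interval is narrow. In that case, uniformly low LDH suggests that these cells resist lysis over six hours, although their barrier could still be impaired, while substantial LDH unrelated to haemolysis points to another factor or to different susceptibilities of sheep and pig membranes. If haemolysis barely varies or the interval is wide, the question remains open.

I would run it as you have described. Your controls and dilutions already let you distinguish a meaningful flat result from an assay that failed to respond.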